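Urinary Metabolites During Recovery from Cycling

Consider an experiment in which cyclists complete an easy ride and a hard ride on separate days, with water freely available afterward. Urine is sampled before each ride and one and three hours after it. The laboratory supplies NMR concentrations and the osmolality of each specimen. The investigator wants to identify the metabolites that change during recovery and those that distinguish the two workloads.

Qualify each metabolite before dividing by osmolality. If drinking lowers osmolality from 900 to 300 mOsm/kg, division triples any value that ignores dilution, and the thirstier ride appears to alter metabolism.

First, inspect peak fits in the most dilute specimens and count unquantifiable values for every ride and time. Never replace nondetects with a constant. Second, plot log raw concentration against log osmolality, both overall and within groups, since real increases can flatten the pooled trend. Normalize metabolites that remain measurable and have slopes near one. Exclude unreliable ones, and examine flat ones separately, undivided.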